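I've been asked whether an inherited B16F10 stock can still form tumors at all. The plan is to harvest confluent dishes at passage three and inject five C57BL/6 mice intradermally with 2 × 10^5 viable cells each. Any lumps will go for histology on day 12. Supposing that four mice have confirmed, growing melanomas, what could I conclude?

The obvious worry is mistaking inflammation for tumor, but histology settles that.

I also notice that the cells will go straight from crowded quarters into their test, and a prior environment can leave a lasting mark. Probiotic E. coli that die in serum after growth in rich broth can multiply in it after growth in minimal medium. With B16F10, confluence brings black pellets and weaker tumor formation despite good viability. For predictable tumors, I would stay below 80%, look for gray-to-white pellets, and replace blackened cultures.

Here, though, I am asked only whether tumors are possible. Crowding may well shrink them, but it cannot make confirmed melanomas grow from a stock incapable of forming any. Four positive mice would answer the question. I can run the plan as written and, given that result, report that the stock still forms tumors.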